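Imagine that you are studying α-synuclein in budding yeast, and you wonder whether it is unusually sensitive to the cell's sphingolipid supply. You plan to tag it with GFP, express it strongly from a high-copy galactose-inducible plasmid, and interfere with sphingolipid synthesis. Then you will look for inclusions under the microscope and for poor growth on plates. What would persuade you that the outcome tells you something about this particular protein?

Most of us would compare it with soluble GFP, but that changes two things at once, the protein's identity and its attachment to a membrane. And attachment matters here. Give GFP a short plasma membrane anchor, add fumonisin B1 or myriocin, and most cells develop inclusions, just as they do with α-synuclein. Soluble GFP stays diffuse. With fumonisin B1, or with ELO3 deleted, anchored GFP even impairs growth. You would never guess this from untreated wild-type cells, which tolerate it perfectly well.

So put the Ras2 tail on the C terminus of GFP, and run that beside soluble GFP and your fusion at similar expression levels. Test each with and without the perturbation, and bring empty vector along, because the drugs themselves slow growth. Image after six hours in galactose, and give your tenfold dilution spots three days on galactose plates at 30°C.

Then make two decisions, one for localization and one for growth. If anchored GFP sits unaffected at the membrane while α-synuclein responds, your argument is stronger. If it responds similarly, you must not call that readout specific.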